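Blood vessels grown in a gel-filled chip become twisted and tumour-like when a third of their feed is medium previously used by tumour cells. Raise that share to a half and they distort until fluid no longer passes reliably, probably because they are overstimulated.

The mouth bacterium Porphyromonas gingivalis also rewards restraint. Seeded thinly on plastic, it builds a film that survives rinsing, whereas a heavy inoculum can leave the surface almost bare. Nobody knows why. These cases need not share a mechanism, but in each, an input needed to build something spoils it when supplied too freely.

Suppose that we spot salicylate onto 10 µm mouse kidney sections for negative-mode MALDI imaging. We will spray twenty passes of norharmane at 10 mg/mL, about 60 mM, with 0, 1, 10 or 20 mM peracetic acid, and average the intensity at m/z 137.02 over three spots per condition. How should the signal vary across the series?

Once again an input is being raised while a structure assembles, so we should allow for a peak. The peracetic acid corresponds to the tumour medium or the inoculum, and the matrix crystals to the vessels or the film. Keeping the additive well below the matrix's molarity does not guarantee that we are on the rising side.

Analogy cannot locate the peak. For this recipe, on limited evidence, it lies near 5 mM, where crystals are smallest and most uniform and signal is about doubled. Expect little change at 1 mM and losses at both 10 and 20 mM, to which larger, patchier crystals probably contribute. Our series would make the additive appear merely harmful.

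Simply diluting heavily, as works for the bacterium, would also lose the benefit. Test 2, 3.5, 5 and 7 mM against plain matrix, and view the crystals on the kidney by polarized light or electron microscopy. Select an evenly coated condition whose gain exceeds the variation between spots, preferring the lower of two equals.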